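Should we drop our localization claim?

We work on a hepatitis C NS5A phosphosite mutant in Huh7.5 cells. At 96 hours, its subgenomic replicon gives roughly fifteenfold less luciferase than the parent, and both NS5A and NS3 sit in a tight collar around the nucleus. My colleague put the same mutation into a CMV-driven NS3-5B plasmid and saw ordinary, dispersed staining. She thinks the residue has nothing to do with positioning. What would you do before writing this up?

Keep the question open. Your colleague has found no detectable difference under CMV expression, which does not predict what happens during replication. Reports on NS5A conflict even between plasmid systems, for unknown reasons.

The deciding comparison is with other replicons that are just as sick. Pick two domain II mutants that are also down about fifteenfold. Confirm this using the 96-hour to four-hour luciferase ratio, normalized to the parent's, and make sure viral protein is similarly depleted.

Fix them in parallel with your mutant, a phosphomimetic, the parent and a polymerase-dead control, at comparable confluence. Select positive cells at random, measure how far each punctum lies from the nearest nuclear edge, and compare per-cell values over independent runs.

A collar found only in your mutant supports specific redistribution, though it does not show that the collar causes poor replication. Collars in the matched controls leave your claim unproven.

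Because labs have had mixed results, check reproducibility in your own cell line, and report the plasmid finding alongside the replicon data.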